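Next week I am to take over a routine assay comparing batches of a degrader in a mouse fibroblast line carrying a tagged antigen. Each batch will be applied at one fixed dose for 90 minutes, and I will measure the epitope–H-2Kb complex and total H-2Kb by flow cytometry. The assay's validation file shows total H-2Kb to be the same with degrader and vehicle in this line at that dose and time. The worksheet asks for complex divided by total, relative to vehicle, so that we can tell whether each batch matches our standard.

Before I use this denominator, I want to be sure that treatment doesn't move it. Degrading an antigen can raise the total of its presenting allotype, as it does for H-2Kb in BMC-2 macrophages. When that happens, dividing by the total understates the induction by the same factor, and the total has to be reported separately.

Here the validation file settles the matter. H-2Kb has been shown to stay flat in this line, with this degrader, at the dose and time I will use. The fold change in my denominator is one, so the division takes nothing away from the response. H-2Kb is a legitimate reference for this assay, and I have no reason to redesign it.

I'll run vehicle, the standard and each new batch for 90 minutes. I'll subtract the fluorescence of stained antigen-free cells from the complex signal, divide by total H-2Kb and express the result relative to vehicle. Batches that fall within the worksheet's usual range around the standard will pass.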